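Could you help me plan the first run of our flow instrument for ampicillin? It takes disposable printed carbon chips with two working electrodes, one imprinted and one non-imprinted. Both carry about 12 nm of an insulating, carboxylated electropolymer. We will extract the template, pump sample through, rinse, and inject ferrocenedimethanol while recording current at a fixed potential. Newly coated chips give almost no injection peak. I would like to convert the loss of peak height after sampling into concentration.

Settle the probe first, with ferricyanide as the leading candidate. Even under flow, bound drug is visible only if the extracted coating limits the probe's reaction. Your coating may become open enough for ferrocenedimethanol to react almost unimpeded, however well it blocks now. Ferricyanide is more likely to remain restricted, so accept its smaller peak.

1. Try 10 mM ferricyanide in pH 7.4 phosphate at a potential that reduces it on bare chips. Fix the flow rate and injection volume.
2. Measure bare, coated and extracted peaks. Adjust extraction until the last, I₀, is substantial yet distinctly below bare.
3. Pass probe-free ampicillin until binding plateaus, with equal rinses before and afterwards, then measure I.
4. Repeat with ferrocenedimethanol at an oxidizing potential on separate chips, since the ranking is unproven for your format. Keep the probe with a strong (I₀ − I)/I₀ and the better margin over the control electrode.
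5. Calibrate both electrodes against log concentration using new chips, then check blanks, spike recovery and related antibiotics.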